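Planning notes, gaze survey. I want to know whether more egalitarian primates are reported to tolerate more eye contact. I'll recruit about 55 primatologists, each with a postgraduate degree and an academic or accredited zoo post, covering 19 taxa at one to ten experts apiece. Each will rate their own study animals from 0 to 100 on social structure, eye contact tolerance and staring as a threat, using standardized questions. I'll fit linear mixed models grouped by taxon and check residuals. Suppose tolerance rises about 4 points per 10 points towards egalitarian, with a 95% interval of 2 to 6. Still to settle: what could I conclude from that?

Your 55 experts average about three per taxon, so the comparison rests on something nearer 19 units than 55. Grouping by taxon handles the repeated ratings and uneven numbers, although related taxa may still resemble one another. Your interval implies a standard error of roughly 1 point, which would have to double for the interval to reach zero. That means losing about three quarters of the effective information. Relatedness could widen the interval somewhat, but a loss that large would probably require the pattern to come mostly from one or two clade contrasts, which a plot of taxon means would show.

The scale could also saturate. However, if taxa span roughly 60 points of social structure, your slope predicts a tolerance difference of about 24 points, with a range of 12 to 36. That fits comfortably within 0 to 100, and some crowding at either end would tend to flatten the slope.

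Finally, each expert supplies both ratings, so someone who regards their animals as egalitarian may also expect them to tolerate gaze. Such expectations could plausibly contribute to a 24-point difference, and would matter for a claim about actual behaviour. Your question is about what is reported, though, and the ratings measure that directly. Separating the slope across taxon means from the slope among experts within a taxon would help describe where the association lies.

You could conclude that, across the taxa surveyed, primates rated as more egalitarian are also reported to tolerate more eye contact, by about 4 points per 10, with an interval of 2 to 6. That answers your question as posed. Present it as an association in expert assessments, leaving claims about measured gaze behaviour or evolutionary cause to observational and phylogenetic work.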